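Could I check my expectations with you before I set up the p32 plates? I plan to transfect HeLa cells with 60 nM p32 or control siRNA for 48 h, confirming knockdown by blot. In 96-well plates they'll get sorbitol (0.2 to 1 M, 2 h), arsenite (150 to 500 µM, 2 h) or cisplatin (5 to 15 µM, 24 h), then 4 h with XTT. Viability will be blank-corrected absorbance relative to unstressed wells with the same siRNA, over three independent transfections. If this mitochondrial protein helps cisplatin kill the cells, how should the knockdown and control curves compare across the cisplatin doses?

XTT reports cellular reducing activity, so the first consideration is that losing p32, which supports mitochondrial translation and respiration, could alter the signal without killing cells. Dividing by unstressed wells with the same siRNA handles this: a knockdown that lowers signal per cell by 30% in both treated and untreated wells leaves the ratio unchanged. Distortion would require a substantial change specific to cisplatin-treated survivors, which there is no particular reason to assume.

Slower growth after knockdown could also resemble protection, because cisplatin-induced arrest costs a slowly dividing population less relative signal. HeLa cells double only about once in 24 hours, which limits the effect. As a rough example, if untreated growth fell from twofold to 1.8-fold, even complete arrest would give 56% versus 50%. That matters for a gap of a few points, but would not explain a large separation.

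If p32 helps cisplatin kill, the knockdown curve should therefore lie above the control curve. Both start at 100%, and the knockdown should decline more gently, corresponding to a higher apparent IC50. The gap will probably be small at 5 µM, where killing by 24 hours is limited, and clearer at 10 to 15 µM, although this range may not reach 50% loss. Protection should be partial, since knockdown is incomplete and cisplatin has other routes to cell death. The plan suits this comparison, and the sorbitol and arsenite curves will indicate whether protection extends to those acute stresses.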